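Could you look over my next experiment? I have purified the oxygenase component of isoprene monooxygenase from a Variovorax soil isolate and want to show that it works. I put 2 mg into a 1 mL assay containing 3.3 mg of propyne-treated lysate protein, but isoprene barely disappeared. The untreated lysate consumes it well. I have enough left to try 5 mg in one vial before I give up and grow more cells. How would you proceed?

Cut the dose to about 0.33 mg, one tenth of your lysate protein mass, and run 0.08, 0.17 and 0.66 mg beside it. You are currently at 0.6 mg per mg, and active enzyme can give no rescue even at 0.25. The excess probably sequesters the lysate's limited partners, especially coupling protein, so 5 mg is likely to make matters worse. The best ratio is not firmly established, which is why you need the series.

Keep the lysate amount fixed. Include a buffer blank, propyne-treated lysate alone, and mock-treated lysate with and without 0.66 mg of oxygenase. That last pair shows whether your preparation suppresses a functioning system.

Follow isoprene at 30 °C, sampling at 3-minute intervals for 15 minutes. Where the response is proportional to dose, subtract the propyne-treated background and divide by the milligrams added to obtain apparent specific activity.

Should every vial stay flat, dilute further or supply ferredoxin and coupling protein, each equimolar with the oxygenase. After that, check iron content and the γ subunit before growing more cells.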